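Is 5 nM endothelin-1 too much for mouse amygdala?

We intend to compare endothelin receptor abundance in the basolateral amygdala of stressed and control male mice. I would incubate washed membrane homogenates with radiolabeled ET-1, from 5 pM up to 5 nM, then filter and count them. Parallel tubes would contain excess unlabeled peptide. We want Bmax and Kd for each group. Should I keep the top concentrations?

Yes, keep them. The reason for caution with this tissue applies to electrophysiology in living slices. There, 1 nM ET-1 stops male mouse basolateral amygdala pyramidal neurons from firing to injected current, with weaker evidence of vessel narrowing and loss of recording stability. That makes the silence difficult to attribute. Your washed membranes have no intact vessels, firing cells or patch seal, so none of the candidate explanations affects your counts.

Run an ordinary saturation assay. Use equal membrane protein across tubes, keeping it low enough that less than about a tenth of the added ligand binds. Allow enough time for the lowest concentrations to approach equilibrium, which is slow with this tightly binding peptide. At each concentration, subtract the counts obtained with excess unlabeled ET-1 from the total. Then fit specific binding as B = Bmax × L / (Kd + L), where L is the free ligand concentration, and report Bmax per milligram of protein.

A reliable Bmax needs points on the plateau, so go up to 5 nM as planned.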